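**When a transfer signal won't go down**

A tracer that can move independently will overstate the reach of whatever it was meant to follow.

In PET, cells loaded with a radioactive metal are injected and followed through the body. Those that die spill the metal, which the skeleton takes up. The scan then credits bone with more cells than ever reached it.

In brain mapping, tracer placed in the cerebellar nuclei can also enter an adjacent cluster of neurons, probably by seeping along nerve fibres. That cluster labels its own targets, which are wrongly added to the cerebellum's. The routes differ, but each yields real signal without the journey it implies.

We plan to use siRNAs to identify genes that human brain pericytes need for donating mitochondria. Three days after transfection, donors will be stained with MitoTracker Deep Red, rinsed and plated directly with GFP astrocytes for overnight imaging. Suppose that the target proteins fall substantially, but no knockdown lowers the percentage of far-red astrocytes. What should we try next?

Like the spilled metal, dye leaves its carrier, and like the stray tracer, it labels an unintended population: the astrocytes' own mitochondria. Blocking organelle transport won't close that route. Transfer will read high throughout, and we could discard genes that matter.

Before ordering new siRNAs, repeat with donors that have had a day to shed dye, since rinses mostly remove what is outside them.

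1. Stain on day two after transfection, using 100 nM for 20 minutes at 37°C.
2. Rinse with PBS and give five medium washes.
3. Leave all donors attached in dye-free medium for 24 hours.
4. Rinse, harvest, wash each pellet twice, and mix.
5. Run parallel 0.4 µm inserts, and interpret knockdowns only if staining across them is near zero.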